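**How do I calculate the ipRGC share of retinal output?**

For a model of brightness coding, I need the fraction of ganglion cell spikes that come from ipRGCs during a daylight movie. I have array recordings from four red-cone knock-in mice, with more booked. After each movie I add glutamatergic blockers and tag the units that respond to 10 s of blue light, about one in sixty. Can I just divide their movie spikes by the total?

Tags like yours arise when melanopsin alone pushes a cell past spike threshold. M1 cells manage that, but weaker types probably just adjust firing that synapses are already driving. Your numerator could therefore omit about two thirds of putative ipRGCs. In the remaining sessions, tag cells in two ways.

1. Build two spectra with equal excitation of each cone opsin but different melanopsin excitation. Even the melanopsin-low one must transiently saturate rods, or rod differences can mimic melanopsin.
2. Dark-adapt for 90 minutes. In drug-free medium, alternate the spectra in 10 s steps, ten each, with 80 s of darkness between. Record the movie before drugs too.
3. Measure rates in the first 0.5 s, the final 5 s and the 10 s after offset. Tag units whose late or post-step rate is greater for the high spectrum (t-test, p < 0.0025) with no comparable onset gain. Widespread onset differences suggest poor matching or too little light.
4. Add 80 µM DNQX and 130 µM DL-AP4, and verify that 500 ms flash responses vanish.
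5. Present ten 10 s steps at 460 nm, 90 s apart, at about 15.7 log melanopsin-effective photons/cm²/s. Slide a 10 s window from onset to 15 s after offset, tagging units whose peak exceeds the preceding 10 s baseline (p < 0.0025).
6. Sum the movie spikes of units with **either** tag and divide by the total.

Never demand both tags. Most blockade-positive cells fail the spectral test, probably through persistent firing or depolarization block.

Treat the fraction as approximate. Spectral tags do not prove intrinsic photosensitivity, M5 cells may escape altogether, and around a third of tags may be false. Labs have had mixed results with this approach, so run it on melanopsin knockouts and see how your fraction changes as you tighten thresholds against them.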